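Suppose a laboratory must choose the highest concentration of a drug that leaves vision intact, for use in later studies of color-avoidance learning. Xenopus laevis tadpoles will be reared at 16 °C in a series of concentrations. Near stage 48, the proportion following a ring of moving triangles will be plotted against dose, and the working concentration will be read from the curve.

Withhold food from every dose group and control for 24 hours before the pattern test. Tadpoles tested on full stomachs often swim too little to be assigned a direction. Inactive controls would flatten the curve and could hide damage, while uneven feeding could make a harmless dose look harmful. The advice rests on working experience, and 24 hours is a serviceable interval that has not been shown to be the best.

Use three to five animals per 15 cm dish of 0.1× Marc's Modified Ringer's solution, and rotate the triangles at 18 degrees per second. Record direction after 15 minutes, reverse for 15 more, record again, and average. Anchor the curve with sighted and blind controls, expecting about 80% and 40% respectively. List motionless animals separately, since immobility does not demonstrate loss of sight.

Choose the highest concentration at which performance stays at the sighted level. Then change the feeding for the learning studies. Hungry tadpoles fail to acquire color avoidance, so give a meal immediately before training and supply food throughout.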